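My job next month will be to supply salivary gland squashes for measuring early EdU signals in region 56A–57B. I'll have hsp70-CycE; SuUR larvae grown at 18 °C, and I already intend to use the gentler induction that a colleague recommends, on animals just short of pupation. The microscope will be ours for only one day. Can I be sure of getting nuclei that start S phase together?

I can rely on this for a useful degree of synchrony, because my genotype, stage and rearing temperature are the ones in which it works. Half an hour at 35 °C puts groups of very early nuclei in each gland 70 minutes after the heat ends, and by 90 minutes the whole gland is replicating. With the conventional 37 °C, starts would be strung out and I'd wait something like two to three hours for the last ones. Induced early patterns in 56A–57B also match the natural ones.

I shouldn't promise identical nuclei, though. Entry seems to take around 20 minutes, so each slide will hold a range of early stages, and I'll have to sort them by pattern.

Ahead of the booking, I'll confirm both times in our own stock, with unheated larvae of equal age as controls. I'll let the pulsed animals recover at room temperature, label their glands for 7–10 minutes in 4 µM EdU, and fix them straight away. I'm going ahead at 35 °C and will take most of my slides at 70 minutes.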